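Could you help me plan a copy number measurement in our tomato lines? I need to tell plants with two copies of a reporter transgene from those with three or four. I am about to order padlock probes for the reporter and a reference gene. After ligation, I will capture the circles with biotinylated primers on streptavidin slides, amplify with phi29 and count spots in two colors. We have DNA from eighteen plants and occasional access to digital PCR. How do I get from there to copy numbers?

The most important choice is to amplify in 15% PEG 4000. Without it, products on this glass become dim, ragged objects with several peaks. Missed and split objects need not cancel between colors, so your ratio could be wrong. With it, expect about one bright, round spot per captured circle. Skip compaction oligonucleotides, which perform far worse.

1. Design backbones rich in A and C, without palindromes. Circles of 68 or 79 nucleotides are good choices for brightness.
2. After ligation, capture for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20. Wash twice. About half should bind, whereas drying samples down leaves nearly everything undetected.
3. Prepare 27.75 µl of water, 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs and 1 µl of 10 U/µl polymerase per reaction.
4. Incubate sealed and humidified for two hours at 37 °C, then wash twice.
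5. Stain for ten minutes at 37 °C with each detection oligonucleotide at 100 nM in capture buffer plus 10% dextran sulfate. Wash and image at least three fields at 20×.
6. For each color, multiply the mean field count by the ratio of well area to field area.
7. Divide reporter spots by reference spots and multiply by two, assuming a two-copy reference. Correct this against a plant of known copy number, because PEG does not remedy unequal ligation or capture.

Before running all the plants, compare count, brightness and roundness at 0, 10, 15 and 20% PEG, as the optimum comes from a single slide type. Use digital PCR across the junction to confirm that spots roughly equal input minus unbound circles. Finally, check that serial dilutions give a log-log slope near one, which should hold from about 1 fM to 10 pM, depending on your chamber.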